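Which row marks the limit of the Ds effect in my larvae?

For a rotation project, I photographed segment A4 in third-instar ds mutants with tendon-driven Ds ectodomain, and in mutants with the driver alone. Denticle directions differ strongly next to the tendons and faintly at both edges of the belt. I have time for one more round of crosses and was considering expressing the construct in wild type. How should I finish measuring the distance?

**Accepted answer:** Spend those crosses on background-matched ft− larvae carrying your driver, with and without the same construct. Ds cannot signal there, yet edge rows can still shift, making one cell's reach resemble two. You need both groups because ft− and ds− belts already differ.

For each row, subtract each mutant's own driver-only polarity score from its overexpression score. Then subtract the ft− change from the ds− change, assuming similar nonspecific effects. Count an edge row only if the remainder points toward the tendon, its confidence interval across larvae excludes zero, and the intervening row responds.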